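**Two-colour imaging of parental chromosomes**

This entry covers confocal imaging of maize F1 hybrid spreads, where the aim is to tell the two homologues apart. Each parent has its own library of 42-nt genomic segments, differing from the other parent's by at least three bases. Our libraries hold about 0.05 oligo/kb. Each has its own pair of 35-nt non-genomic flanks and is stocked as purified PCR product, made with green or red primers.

Use four dual-labelled secondary oligos per colour, making eight altogether.

1. Shorten each flank sequence by the 2 nt beside the genomic segment, so that the dye has room.
2. For each library, buy both 33-mers and both reverse complements, with its primer dye at each end. Both PCR strands bind the chromosome, so the intuitive single secondary per flank misses half the sites and sacrifices 40% of the theoretical signal.
3. Pool each set at 10 µM. Keep the complements in, because their pairing in solution does not erase the benefit.
4. Leave the probes double-stranded, because isolating the strands offers little extra brightness.
5. Add about 1 µL of each probe and each pool to hybridization mix, totalling 18–20 µL. Denature them together to open all duplexes.
6. Incubate on denatured slides overnight at 37°C, then wash. The secondaries bind during this incubation, so one round suffices.
7. Run controls with zero, two and four secondaries per colour at fixed laser power and gain, since validation across species is limited. Inspect the hybrid for cross-hybridization, which could confuse parental assignment.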